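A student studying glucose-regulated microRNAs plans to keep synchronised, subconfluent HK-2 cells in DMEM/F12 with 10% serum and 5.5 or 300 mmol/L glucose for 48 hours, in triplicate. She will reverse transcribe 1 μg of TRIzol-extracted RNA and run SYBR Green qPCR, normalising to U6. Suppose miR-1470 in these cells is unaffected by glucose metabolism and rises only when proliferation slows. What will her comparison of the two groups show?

She will most likely find miR-1470 higher in the 300 mmol/L group, provided enough cells survive to measure, but the rise will reflect growth arrest from osmotic stress.

The concentration is what decides this. A usual high-glucose treatment is about 30 mmol/L, which adds only about 25 mOsm/L to the medium. Hers adds about 295 mOsm/L to a medium of roughly 300, nearly doubling its osmolarity. HK-2 cells moved abruptly into this will shrink and slow or stop dividing, and many may die and detach over 48 hours. Meanwhile, the subconfluent controls in 10% serum will keep proliferating. Since miR-1470 rises when proliferation slows, the groups should differ even though it does not respond to glucose metabolism.

Using 1 μg of RNA and normalising to U6 corrects for the amount of material, but cannot remove a real difference in growth state. Triplicates will simply reproduce that difference. If cell death is extensive, poor RNA yield and unstable U6 could also make the size of the change unreliable.

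She should check whether 300 is a slip for 30 mmol/L. The better design compares 5.5 with 30 mmol/L glucose and includes an osmotic control of 5.5 mmol/L glucose plus 24.5 mmol/L mannitol. She should also measure viability and proliferation, for example by EdU incorporation, before calling any change in miR-1470 glucose regulation.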